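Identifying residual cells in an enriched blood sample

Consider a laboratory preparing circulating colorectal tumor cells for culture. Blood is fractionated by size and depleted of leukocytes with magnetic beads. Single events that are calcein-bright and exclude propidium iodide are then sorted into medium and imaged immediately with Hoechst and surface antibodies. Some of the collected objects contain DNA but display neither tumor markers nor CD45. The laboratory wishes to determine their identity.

When size sorting and depletion are the only selections, bare nuclei can be the largest background class. They are retained by size and lack surface antigens, so they need a positive stain such as concanavalin A. Here, however, every object was also selected for calcein retention and propidium iodide exclusion. Those properties require cytoplasm enclosed by an intact membrane. Bare nuclei have already been removed, and ordinary immunophenotyping is appropriate.

Stain an aliquot for tumor markers, CD45/CD16, glycophorin A and CD41, and set thresholds with suitable controls. Among nucleated cells without tumor markers, assign leukocytes by CD45/CD16 and erythroblasts by glycophorin A. Assign megakaryocytes by continuous membrane CD41 and compatible morphology, disregarding the spots produced by adherent platelets. Express each population per milliliter of starting blood and as a proportion of the sorted nontumor cells.

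If many cells remain unidentified, further lineage antibodies are a reasonable next step. Keep unresolved cells unclassified, because they may include tumor cells that lack the chosen markers.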